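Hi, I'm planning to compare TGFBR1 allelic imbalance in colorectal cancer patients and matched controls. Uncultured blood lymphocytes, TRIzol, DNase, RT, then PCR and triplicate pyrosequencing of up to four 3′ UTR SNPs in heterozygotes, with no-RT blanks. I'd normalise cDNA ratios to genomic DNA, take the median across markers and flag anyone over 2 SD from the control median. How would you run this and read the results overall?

I'd run it much as you describe, with patients and controls processed alike, mixed across plates and scored blind. Work with log2 of the cDNA ratio divided by the genomic ratio, so zero means balance. Unless you know the phase, take absolute values before the median across markers, or opposite allele labels could cancel a real imbalance.

Compare the continuous scores between groups as your main result, respecting the matching, and give the flagged proportions as a secondary result. Your cutoff will flag a few percent of controls by construction, so look for an excess in patients. Higher scores, with markers agreeing within individuals, would support an association between TGFBR1 imbalance and colorectal cancer. Similar distributions would argue against a common, large effect in lymphocytes.

I did wonder about RNA degradation, but both alleles are read from the same short amplicon in the same tube, so ordinary degradation removes them about equally. It would have to leave so few templates that sampling became erratic, and do so more in one group, to create a false difference. Lymphocytes put promptly into TRIzol should provide ample template, and poor samples would tend to show up as weak products or disagreement among markers. Starting your triplicates from separate PCRs will reveal that too.

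Genomic normalisation corrects allele-specific assay bias, and DNase with no-RT blanks covers DNA carryover, so you can go ahead with this design.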